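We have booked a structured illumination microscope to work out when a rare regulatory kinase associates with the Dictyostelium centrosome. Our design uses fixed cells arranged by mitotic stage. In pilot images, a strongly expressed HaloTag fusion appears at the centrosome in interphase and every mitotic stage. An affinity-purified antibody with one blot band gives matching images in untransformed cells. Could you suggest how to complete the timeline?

Build the timeline from living knock-in cells. Sharper images cannot tell you whether surplus fusion is overstaying or whether the antibody also binds a permanent protein of the same size. Both could be happening, so the match confirms neither.

First, tag the native gene with mNeonGreen, retaining its own promoter. Next, verify the insertion and check growth, development and mitotic duration. Then record spinning-disk stacks with red tubulin every 15 seconds, scoring when signal appears and fades. Should you need more light, add a second mNeonGreen instead of making more kinase.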